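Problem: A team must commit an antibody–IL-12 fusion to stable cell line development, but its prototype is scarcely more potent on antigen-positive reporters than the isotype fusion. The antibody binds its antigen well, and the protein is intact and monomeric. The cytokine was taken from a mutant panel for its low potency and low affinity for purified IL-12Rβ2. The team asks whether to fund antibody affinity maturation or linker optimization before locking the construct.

Action: Before funding either, test whether the mutant, without its antibody, still binds cells that display both IL-12 receptor chains. Titrate the tagged panel beside wild type by flow cytometry, beginning with 10 pM to 1 µM. Correct for receptor-negative background and confirm on activated T cells.

Likely cause: Near-normal binding suggests that p40 still secures the cytokine to IL-12Rβ1, which an IL-12Rβ2 measurement cannot show. The molecule already has an anchor, so a tighter antibody is unlikely to help much.

Remedy: Substitute a mutant with severely reduced cell binding and residual high-dose signaling, looking first at the p40 interface. Rebuild both fusions and calculate EC50(isotype) / EC50(targeted). Lock the construct only when this ratio is well above one, depends on antigen, and declines under antibody blockade. If the original mutant already binds cells poorly, examine antigen density and linker geometry instead.

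Caution: Few designs underpin this diagnosis, and milder p35 changes may behave differently. Verify it by running the old and new fusions side by side.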